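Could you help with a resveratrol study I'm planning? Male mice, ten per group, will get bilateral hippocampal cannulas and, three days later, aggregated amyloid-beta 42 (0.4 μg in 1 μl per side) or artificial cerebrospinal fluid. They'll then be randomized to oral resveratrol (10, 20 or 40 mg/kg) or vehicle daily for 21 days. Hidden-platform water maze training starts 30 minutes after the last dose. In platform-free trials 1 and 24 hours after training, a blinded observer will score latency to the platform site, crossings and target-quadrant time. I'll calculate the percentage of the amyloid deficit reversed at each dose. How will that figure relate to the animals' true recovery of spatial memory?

I start with what the figure is: the treated mean minus the amyloid-vehicle mean, divided by the gap between the control-vehicle and amyloid-vehicle means. Surgery, infusion and gavage are shared, so I'm looking for something besides memory that would separate the groups.

Swimming speed could do that, because slower mice arrive later and cross less often. But to double latency by speed alone, amyloid would have to roughly halve it. I wouldn't expect anything close to that three weeks after a small hippocampal infusion, and these oral resveratrol doses are unlikely to be appreciably stimulant or sedative. Quadrant time is also fairly insensitive to speed, and the recordings allow an easy check.

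I also wonder whether the first platform-free trial teaches the mice that the platform has gone. It could soften searching at 24 hours, but every group gets it, and one brief probe rarely erases a trained preference. To distort the percentage badly, it would have to remove much of the controls' advantage, which seems unlikely.

Then there is the final dose, given only 30 minutes before training. An acute effect on learning could contribute, although free resveratrol is cleared rapidly and brain exposure is low. Even then, better retention of the location would still be a real memory benefit, so this mainly limits claims about mechanism and durability.

I therefore expect the percentage to be a reasonable, approximate measure of how much spatial memory performance is rescued, without a large systematic bias in either direction. I'd calculate it separately for each measure and probe, give most weight to quadrant time, and attach intervals, since a small amyloid deficit makes the ratio unstable. A value of 100% means control-level performance, and because treatment starts just after infusion, that can include preventing the deficit as well as reversing it.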